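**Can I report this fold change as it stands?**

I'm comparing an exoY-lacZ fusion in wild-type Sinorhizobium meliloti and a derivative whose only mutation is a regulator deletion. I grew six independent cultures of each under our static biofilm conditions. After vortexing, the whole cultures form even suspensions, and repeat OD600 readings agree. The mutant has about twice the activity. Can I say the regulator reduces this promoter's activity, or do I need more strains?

**Best answer:** Yes, go ahead with those two. Extra strains matter when someone has deleted a matrix biosynthesis gene to stop clumping, since that deletion can change the regulator's apparent effect. Your strains both retain the pathway and disperse well, so you already have the relevant comparison. Calculate Miller units as usual, compare log activities across independent cultures with a t-test, and report the fold change and absolute difference with confidence intervals. If the difference holds, conclude that the regulator lowers promoter activity, directly or indirectly, under your conditions.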